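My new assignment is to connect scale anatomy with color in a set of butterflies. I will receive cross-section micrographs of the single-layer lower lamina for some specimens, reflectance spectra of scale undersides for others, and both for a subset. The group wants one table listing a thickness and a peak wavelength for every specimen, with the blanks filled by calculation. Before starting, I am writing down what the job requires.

The specimens with both measurements matter most, because ideal optics alone would probably bias both columns. Observed peaks and troughs generally sit 40–80 nm redward of those calculated from sections. Nobody knows why, and neither viewing tilt nor metal coating accounts for it.

For each sample I want at least twelve edge-on readings across three scales, with cover and ground scales kept apart. I'll calculate maxima as 2nd·cosθ/(m + ½), using n = 1.56, thickness d, internal angle θ and integer m, and average the spectra over the thickness spread and illumination cone.

Provisionally, missing wavelengths get the calculated value plus 40–80 nm, and missing thicknesses get the spectral fit minus 20–25 nm. Since not every laboratory finds the same thing, I'll replace those defaults with one offset, in wavelength or thickness, fitted to our pairs across several thicknesses and verified on withheld pairs.

I'll flag entries outside 90–260 nm in thickness or 400–700 nm in wavelength as extrapolations. The caption must also say that these values do not predict whole-wing color.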